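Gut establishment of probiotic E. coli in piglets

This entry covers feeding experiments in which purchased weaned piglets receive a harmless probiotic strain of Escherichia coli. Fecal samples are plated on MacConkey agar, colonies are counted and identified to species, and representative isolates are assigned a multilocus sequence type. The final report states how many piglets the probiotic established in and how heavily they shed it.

Distinct strains can share a sequence type, because it reflects only a few conserved genes. Piglets already carry E. coli, so a matching resident could make failed establishment look successful. These safeguards are reasoned from limited observations of S. aureus in mice, so check them against your own baseline isolates.

1. Culture feces from every delivery before feeding, and save isolates. Residents vary between deliveries.
2. Validate a strain-specific PCR against the stock and those isolates, or use whole-genome comparison. Everything else depends on telling them apart.
3. Pen undosed controls from the same delivery separately. A positive assay there warns of missed residents or spread.
4. Test n random colonies per piglet. The chance of missing a strain at frequency f is (1 − f)^n, about 5% for fourteen colonies and a 20% minority.
5. Report the proportion of piglets with confirmed probiotic, and estimate shedding as total CFU times the matching fraction. Raw counts include residents.
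6. Label isolates identified only by sequence type as being of unconfirmed origin, since they may all be residents.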